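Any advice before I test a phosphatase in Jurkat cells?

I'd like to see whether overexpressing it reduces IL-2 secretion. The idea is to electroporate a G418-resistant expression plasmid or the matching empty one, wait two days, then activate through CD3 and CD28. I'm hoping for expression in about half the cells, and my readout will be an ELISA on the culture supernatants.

Bulk supernatants could hide the effect. In RBL-2H3 cells, one day of G418 enriches expressers from half to roughly 90% and can unmask secretion changes, but you'll need to test that in Jurkat. Treat half of each transfection, empty vector included, with 0.6 mg/ml during hours 24–48. Count survivors, check the proportion expressing and activate equal live numbers in replicate. If enrichment is slight, tune dose or delivery before believing a negative. Skip selection if untreated cultures clearly show the effect, and use it if only treated cultures do.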